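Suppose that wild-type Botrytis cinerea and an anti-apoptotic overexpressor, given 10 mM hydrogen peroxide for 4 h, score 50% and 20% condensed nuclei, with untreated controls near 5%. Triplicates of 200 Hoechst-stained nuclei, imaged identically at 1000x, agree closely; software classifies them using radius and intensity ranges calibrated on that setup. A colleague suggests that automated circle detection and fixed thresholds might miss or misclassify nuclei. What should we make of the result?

I first want to know how much misclassification it would take to turn equal responses into 50% and 20%. Circle detection can miss irregular or overlapping nuclei, and fixed thresholds will put some borderline ones in the wrong class. But both strains are imaged identically, with ranges calibrated on that setup. Errors shared between them would generally shift both percentages or compress the gap, rather than create it.

The error would therefore have to depend on strain. If both were really at 50%, the software would need to mislabel about 60% of the overexpressor's condensed nuclei, or selectively overlook about three quarters of them, while handling the wild type correctly. That is a very large failure for the same stain in the same species.

Could the overexpressor simply have larger or more dimly stained nuclei? Untreated controls near 5% in both strains argue against a major baseline difference, although they don't directly test detection after peroxide. Nothing here suggests a treatment-specific artefact of the necessary size. I don't lean on the close triplicates for this point, since a systematic error would also repeat. Looking over a few images with the software's calls overlaid would be an easy way to reassure the colleague.

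I would accept the result. The overexpressor shows substantially less peroxide-induced chromatin condensation, rising about 15 percentage points above baseline against 45 for the wild type. The exact percentages depend somewhat on the thresholds, but the difference is credible and consistent with protection against apoptosis-like cell death.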